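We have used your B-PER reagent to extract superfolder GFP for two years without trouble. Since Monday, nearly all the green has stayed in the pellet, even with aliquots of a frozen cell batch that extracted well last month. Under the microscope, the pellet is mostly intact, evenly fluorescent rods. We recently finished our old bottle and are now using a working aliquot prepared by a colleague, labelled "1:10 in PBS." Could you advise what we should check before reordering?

The 1:10 dilution is almost certainly the cause, so you probably don't need to reorder. B-PER is supplied ready to use, and a tenfold dilution leaves too little detergent to open the cells. Intact, evenly fluorescent rods fit failed lysis, and your previously good frozen batch argues against an expression problem.

Ask your colleague which bottle the aliquot came from and how it was made. B-PER II is a double-strength formulation, but it would also be far too weak at 1:10.

To confirm, split one thawed cell sample and treat half with the aliquot and half with undiluted reagent, at about 4 mL per gram of wet cells. Pipette until smooth, leave for 10 to 15 minutes at room temperature, and spin at 15,000 g for 5 minutes. The undiluted reagent should give a green supernatant. If you kept this week's pellets cold or frozen, you can re-extract them the same way.

If the undiluted reagent also performs poorly, check its expiry and storage, and whether your old bottle was a version containing enzymes. Adding about 0.1 mg/mL lysozyme and some DNase I should help in that case, and sonication will keep you going meanwhile. Should it still fail, send the lot number and your comparison results to the supplier's technical support and ask about a replacement.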